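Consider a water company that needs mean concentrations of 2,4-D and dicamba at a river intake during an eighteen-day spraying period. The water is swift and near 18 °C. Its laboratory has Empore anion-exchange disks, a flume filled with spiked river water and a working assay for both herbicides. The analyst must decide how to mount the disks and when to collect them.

Most analysts would first expose the disks bare for the whole period, because this gives faster uptake. Yet about a week of strong flow can start to break down the disk itself. Later samples then become awkward even to process, and purifying the extract is no remedy. Bare exposure suits presence-or-absence work of roughly one to four days. The one-week limit is not established across conditions, so longer use requires testing spare disks locally.

For mean concentrations, cover conditioned disks with 0.2 µm polyethersulfone and calibrate them in that form. Fit the collected mass to M(t) = M∞(1 − exp(−kt)). Regress mass against time up to ln(2)/k, and divide the slope by the mean flume concentration to obtain Rs. The field concentration is M/(Rs × t).

An intact disk is not necessarily still accumulating linearly. Covered disks may be halfway to equilibrium within six days, and the formula reads low once uptake flattens. Accept longer exposures only where later points leave the slope nearly unchanged. Here, three consecutive six-day deployments make a reasonable provisional schedule.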